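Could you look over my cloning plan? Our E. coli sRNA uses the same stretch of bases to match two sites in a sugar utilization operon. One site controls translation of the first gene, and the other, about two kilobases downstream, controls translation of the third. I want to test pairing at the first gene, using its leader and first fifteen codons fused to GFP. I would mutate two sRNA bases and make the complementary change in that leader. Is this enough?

Yes, compensate that one site. Two matches call for extra constructs when both could affect the same readout and a single repair fails to rescue. That happens with one overexpressed OxyS mutant on nusG translational reporters, where two nearby matches must both be changed before specificity switches.

Your sites govern separate genes, and you are measuring translation of just the first. The downstream site isn't even in your fusion, so it can neither contribute to repression nor affect how the reporter RNA folds.

Make the original and compensated fusions, and transform each with empty vector, wild-type sRNA and mutant sRNA, giving six strains. Confirm on a northern blot that the mutant accumulates. After subtracting background fluorescence, divide each fusion's empty-vector signal by its signal with each sRNA, because the leader change may alter expression by itself.

If the original fusion responds only to wild-type and the compensated one only to the mutant, you have shown direct pairing at the first gene. Order the primers for the single-site change as planned.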